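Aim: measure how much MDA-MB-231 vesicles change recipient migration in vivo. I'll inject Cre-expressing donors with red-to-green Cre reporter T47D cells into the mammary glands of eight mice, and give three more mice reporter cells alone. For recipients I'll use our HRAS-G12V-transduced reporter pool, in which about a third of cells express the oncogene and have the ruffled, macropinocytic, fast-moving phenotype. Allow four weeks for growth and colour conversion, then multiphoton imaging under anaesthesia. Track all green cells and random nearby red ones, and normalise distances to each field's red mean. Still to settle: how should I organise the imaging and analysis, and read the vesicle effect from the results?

Imagine green cells come out faster in all eight mice and the reporter-only tumours stay red, yet the vesicles do nothing to migration. The step your controls can't see is which cells turn green. Movement alone might add a few vesicle encounters, but your pool has a much stronger link: HRAS-G12V drives both speed and macropinocytosis, a major route of vesicle uptake. Green cells will probably be enriched for cells that were already fast.

As a rough illustration, if RAS cells move three times faster and convert five times more readily, they make up about 70% of green cells but a third of red ones. That gives a nearly 1.5-fold difference with no vesicle effect. Normalising within fields preserves this bias, and reporter-only mice provide no converted group to reveal it.

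You therefore can't read the vesicle effect from this green-to-red ratio. Before injecting, switch to parental or uniformly RAS-expressing reporters, or add a spectrally separate RAS marker and compare colours at matched expression. Then collect drift-corrected stacks from several fields and calculate ratios per mouse. Any remaining difference is an association with uptake. To measure the causal effect, compare overall reporter speed alongside normal and vesicle-release-impaired donors.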